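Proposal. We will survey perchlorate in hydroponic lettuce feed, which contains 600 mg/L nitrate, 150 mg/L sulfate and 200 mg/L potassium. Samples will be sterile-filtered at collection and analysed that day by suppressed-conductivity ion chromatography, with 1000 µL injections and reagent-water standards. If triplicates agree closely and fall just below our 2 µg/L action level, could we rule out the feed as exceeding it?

Review. Microbial breakdown during storage would be most readers' objection, but immediate filtration and same-day analysis deal with that.

My concern is that you load a great deal of crude sample and judge it against pure solutions. Other constituents can weaken a target's signal while leaving the standards untouched, and they do so equally in every replicate. Nanopore sequencing offers an example: adding more DNA extract can give a poorer library, reportedly because its buffer inhibits the preparation.

Your unwanted cargo is nitrate and sulfate. Major anions produce a large peak, and perchlorate is hard to integrate on its tail. I suspect that you would underestimate perchlorate and clear a feed that deserves attention.

Even drinking water can read 30–50% low near 1 µg/L, with the shortfall growing as injections get larger and perchlorate scarcer. A precise result just below your level may therefore be an exceedance. Other laboratories' results are mixed, and tap-water figures cannot supply a correction for feed.

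Please spike a matching perchlorate-free feed at 2 and 10 µg/L, and compare it with equal reagent-water standards at 500, 700 and 1000 µL. Require 85–115% recovery at the lower level, since the high spike may understate the loss. Barium/silver/hydrogen-form cartridges won't remove your nitrate, so confirm borderline samples by matrix-matched calibration or mass spectrometry.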